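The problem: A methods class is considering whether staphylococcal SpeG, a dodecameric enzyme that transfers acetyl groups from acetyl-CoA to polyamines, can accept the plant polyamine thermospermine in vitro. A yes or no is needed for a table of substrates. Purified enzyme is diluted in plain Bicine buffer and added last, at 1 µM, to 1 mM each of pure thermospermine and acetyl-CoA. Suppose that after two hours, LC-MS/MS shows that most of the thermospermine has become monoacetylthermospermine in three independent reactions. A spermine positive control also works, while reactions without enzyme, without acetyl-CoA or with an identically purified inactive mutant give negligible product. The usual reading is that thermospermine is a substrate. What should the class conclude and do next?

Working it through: I start with what goes into the tube. The enzyme arrives in plain Bicine, whose tertiary amine will not compete for acetyl groups. Dilution could loosen the dodecamer, but that would threaten a false negative, and here product formed. Whatever its assembly state, enough enzyme was active.

Could something have come along with the protein? I know that SpeG binds polyamines at allosteric sites, so it might carry some through purification. Spermine would be the awkward passenger, because it is an isomer of thermospermine and their acetyl derivatives have the same mass. But 1 µM enzyme could deliver only micromolar amounts, or a few tens of micromolar if that concentration refers to dodecamers. That cannot explain conversion of most of a millimolar pool of pure thermospermine. A contaminating acetyltransferase could also travel with the protein, but it should appear in the identically purified inactive mutant, which gives negligible product.

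Next, the amine sits with a thioester for two hours in a presumably mildly alkaline buffer. Chemical acetyl transfer is possible there, yet the enzyme-free reaction had the same opportunity and did essentially nothing. The reaction without acetyl-CoA confirms the need for the donor. More than 500 µM product also means hundreds of turnovers per subunit, or dozens on the dodecamer reckoning, so I am looking at catalysis.

Finally, the mixture reaches the mass spectrometer. Acetylation can change ionization efficiency, which could distort the apparent percentage converted, but it would not create a product signal confined to complete reactions three times over. The acetyl group could sit on either end of this asymmetric molecule, and it might even migrate before analysis. Either way, SpeG acetylated thermospermine. A long incubation at high concentration could hide a much lower efficiency than with spermine, but the table asks nothing about preference or physiological use.

None of these alternatives survives, and I am very confident in the usual reading. The class should enter yes for thermospermine as an in vitro substrate under the stated conditions and move on, with no further experiment.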